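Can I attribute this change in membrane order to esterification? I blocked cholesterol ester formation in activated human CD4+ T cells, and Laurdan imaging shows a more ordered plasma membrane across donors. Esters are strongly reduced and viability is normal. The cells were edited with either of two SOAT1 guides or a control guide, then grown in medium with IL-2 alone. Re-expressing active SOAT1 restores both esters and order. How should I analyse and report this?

Yes, your data support that reading.

The time to doubt an argument based on lower esters and healthy cells is when the block comes from avasimibe. That compound can also suppress glucosylceramide synthase in activated T cells, so a membrane phenotype might reflect altered sphingolipids. You removed SOAT1 by editing and added no inhibitor, which means that this drug effect cannot be present. Two guides and a rescue also make an unintended edit an unlikely explanation.

Go ahead with the standard analysis. After background subtraction and channel calibration, calculate generalized polarization in the plasma membrane as GP = (ordered channel − disordered channel) / (ordered channel + disordered channel). Average the cells within each donor and condition, since donors are your independent replicates. Compare each guide with the control, and rescue with knockout, using paired differences and confidence intervals.

Show editing efficiency, esters and viability beside the imaging. You can then report that loss of SOAT1 reduces cholesterol esterification and increases membrane order in these cells, and that restoring the enzyme reverses both changes.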